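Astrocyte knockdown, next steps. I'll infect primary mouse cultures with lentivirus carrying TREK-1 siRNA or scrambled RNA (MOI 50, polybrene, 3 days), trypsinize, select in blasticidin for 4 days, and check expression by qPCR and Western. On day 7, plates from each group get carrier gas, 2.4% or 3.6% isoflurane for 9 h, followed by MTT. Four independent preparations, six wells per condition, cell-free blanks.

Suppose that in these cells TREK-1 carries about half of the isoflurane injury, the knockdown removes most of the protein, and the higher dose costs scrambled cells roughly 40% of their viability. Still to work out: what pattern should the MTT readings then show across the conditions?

The raw absorbance in each well will reflect both how many cells survived preparation and what isoflurane then did to them. Infection at MOI 50, polybrene and blasticidin can all cost cells, and losing TREK-1 could itself alter growth or survival, so a baseline difference might look like altered sensitivity. Your design handles this well. The scrambled cells share the handling, and each group has its own carrier-gas control, so dividing blank-subtracted readings by that control removes a baseline offset. To mislead you, the difference would have to be large enough to change susceptibility itself, such as one group being sparse and the other confluent. Nothing here suggests that, and the carrier-gas wells would reveal it.

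Residual channel could also limit the rescue. If TREK-1 carries half of a 40-point loss, complete removal recovers about 20 points. Removing, say, 70–90% of the protein would recover roughly 14–18 points, assuming injury scales about proportionally with channel abundance. That trims the effect without changing the pattern.

You should therefore see partial protection. With each group's carrier-gas reading set to 100%, scrambled cells should fall to about 60% at 3.6% isoflurane, and knockdown cells to roughly 75–80%. At 2.4%, expect a smaller loss and a smaller gap. Your assumptions don't fix that value, but if scrambled cells read 80%, knockdown cells should read around 88–90%, and if that dose does little harm there will be little to rescue. Both curves should decline, with the knockdown curve shallower and still below its own control at the top dose. The comparison that captures this is the interaction between construct and dose across your four preparations.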